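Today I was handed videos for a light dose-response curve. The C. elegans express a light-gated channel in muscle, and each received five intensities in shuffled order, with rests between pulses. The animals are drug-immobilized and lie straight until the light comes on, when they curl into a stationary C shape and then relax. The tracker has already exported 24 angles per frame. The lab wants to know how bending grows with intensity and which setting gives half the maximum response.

The main thing is to get one baseline-corrected bending value for each pulse. I will sum the absolute segment angles in every frame, average over a fixed window during illumination, and subtract the mean just before the light.

Could that sum conceal anything? It could if these worms were crawling, because a stimulus can suppress undulation while increasing turning and leave the total nearly unchanged. I would then need separate amplitudes for the two. But these animals start straight and form a single stationary curve. They have no travelling wave to give up, so a deeper curl simply produces a larger sum. I will use the total.

I still need to look at the tightest curls for midline errors and confirm that each worm relaxed before its next pulse. Then I will fit a saturating curve to response against intensity, and resample whole animals for an interval on the half-maximal setting. If the brightest pulses have not reached a plateau, I will say that the setting is poorly determined.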